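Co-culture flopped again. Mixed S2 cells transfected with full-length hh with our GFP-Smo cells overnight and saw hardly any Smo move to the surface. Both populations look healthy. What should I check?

Most likely too little Hh is reaching the GFP-Smo cells, since full-length Hh yields a lipidated ligand that mostly stays on the transfected minority. The quickest test is to treat the GFP-Smo cells alone with known active HhN conditioned medium, about 1:1 with fresh medium, for 4 to 6 hours and overnight, alongside mock medium. If they respond, concentrate on the first two points.

1. Check Hh production. Blot producer lysate for the roughly 20 kDa processed form. A metallothionein construct needs copper, usually 500 µM, and UAS needs a Gal4 driver. Allow 24 to 48 hours of expression before mixing. If much remains as 45 kDa precursor, try 1× cell culture cholesterol concentrate from transfection onwards, in mock co-cultures too. Cleavage uses cholesterol, which S2 cells can't make and serum may undersupply, and uncleaved Hh largely stays in the ER. The gain may vary with your construct and serum, so blot again.

2. Increase contact. Try three producers per responder in a nearly confluent layer. Cotransfect a red marker so you can compare responders touching producers with distant ones.

3. Check the readout. Internal GFP can hide a surface increase, and high Smo expression blunts regulation. Score dim cells by confocal on concanavalin A coated glass. If the tag is extracellular, stain live cells with anti-GFP on ice. A Smo phosphorylation shift on a blot gives an independent check.

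4. Check the responders. If active HhN produces neither surface Smo nor a shift, thaw an earlier passage.

If you only need Smo activation, use HhN medium. If lipidated Hh is the point, a stable producer line will give more uniform exposure.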